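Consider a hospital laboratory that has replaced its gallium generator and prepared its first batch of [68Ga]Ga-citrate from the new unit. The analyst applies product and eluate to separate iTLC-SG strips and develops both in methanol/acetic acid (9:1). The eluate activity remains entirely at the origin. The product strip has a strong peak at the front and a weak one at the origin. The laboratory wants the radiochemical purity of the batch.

The significant detail is the pairing of silica gel strips with methanol/acetic acid, which holds free gallium at the origin. Falsely high purity is a concern with cellulose in aqueous acetate, where part of the free gallium can accompany the product. Neither is used here. Because separations vary among laboratories, analysts should check an eluate strip, and this one confirms the expected behaviour.

The ordinary calculation therefore applies. Correct for background and decay, divide the counts in the front peak by those on the entire strip, and multiply by 100.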